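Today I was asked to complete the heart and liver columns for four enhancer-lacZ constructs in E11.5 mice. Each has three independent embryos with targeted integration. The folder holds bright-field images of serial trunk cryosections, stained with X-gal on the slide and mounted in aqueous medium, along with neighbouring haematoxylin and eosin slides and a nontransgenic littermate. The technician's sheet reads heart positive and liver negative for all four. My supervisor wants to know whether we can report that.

A blue heart paired with a negative liver makes me ask how the liver was seen. In an intact embryo of this age, liver stain can be missed or credited to the heart, probably because the blood-rich organ has its own colour and lies immediately below it. Negatives obtained that way need sections.

These scores already come from sections. The liver cells are in direct view, with no heart or thick, coloured tissue in the way. The slides were also stained after cutting and mounted in aqueous medium, so the product never met xylene. I have no reason to order further histology.

I will review the sheet in the ordinary way. I will locate each organ on the neighbouring slide, read the X-gal image against the littermate, and count the embryos that agree. Two independent embryos suffice for targeted integration. If the images match the technician's entries, I will report heart activity with no liver activity detected at E11.5, giving positive/scorable counts and noting that cryosections were examined.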